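Can preparing a cell change what I find in it? Replating MC3T3-E1 bone precursor cells switches on a stress signal, Xbp1 splicing, for hours, possibly through membrane tension as they spread. An experiment run that afternoon starts from a raised baseline, which may hide a drug's effect.

Candida yeast that cannot make the sugar trehalose die during ordinary dilution in saline, probably from osmotic shock, so colony counts understate how many were alive. In both cases a step that nobody counts as a treatment acts on the cells, and its effect enters the result.

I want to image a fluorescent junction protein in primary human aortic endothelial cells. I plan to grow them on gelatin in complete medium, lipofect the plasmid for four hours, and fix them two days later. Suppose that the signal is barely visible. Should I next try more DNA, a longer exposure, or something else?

My uncounted treatment is loading the cytosol with DNA. Like the replating and the dilution, it probably provokes a response, here through cGAS–STING and the kinases TBK1 and IKKε, which suppresses expression. I could end up discarding a good construct. More DNA helps inconsistently, and overnight complexes can kill these cells.

The bone cells can be rested and the yeast diluted in something kinder, but my DNA has to go in, so I'll restrain the response. The inhibitor MRT67307 raises transgene protein four- to fivefold in these cells, even in complete medium. I'll use just 2.5 µg DNA per million cells, adding 5 µM inhibitor immediately before the complexes and renewing it when I rinse at four hours. It comes out at 24 hours, a day before fixation.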